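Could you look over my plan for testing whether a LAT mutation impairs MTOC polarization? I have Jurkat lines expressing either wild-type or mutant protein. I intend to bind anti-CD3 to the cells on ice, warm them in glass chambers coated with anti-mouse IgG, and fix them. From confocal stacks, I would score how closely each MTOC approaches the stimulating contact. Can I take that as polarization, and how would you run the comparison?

Go ahead with your design, and read MTOC position in the usual way. Proximity can mislead when the anti-CD3 is on beads, because Jurkat cells can engulf them, and an MTOC beside an internal bead can look polarized. Your cells are stimulated by the chamber floor. They cannot engulf it, so you need neither an uptake stain nor exclusions for uptake.

I would run the two lines side by side as follows.

1. Prepare the chambers with anti-mouse IgG at 25 µg/ml, allowing one hour at 37°C. Also prepare a non-activating adhesive surface, which will show where the MTOC lies in attached, unstimulated cells.
2. For each stimulated sample, give 1 × 10^5 cells 20 minutes on ice with the anti-CD3 clone UCHT1 at 1 µg/ml. Leave the antibody out of the unstimulated samples.
3. Move the cells into their chambers and allow 15 minutes at 37°C.
4. Fix them with warm 4% paraformaldehyde for 20 minutes, then permeabilize and stain the MTOC. Rabbit anti-pericentrin is convenient, since your samples already contain mouse antibody.
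5. Take z-stacks of randomly chosen fields, covering the full height of the cells. Score every cell in those fields, reaching at least 70 for each line on each surface.
6. Inspect the xz and yz views. A polarized cell has its MTOC both at the stimulatory surface and centered over the contact. If you want a numerical threshold, set it from the unstimulated samples.
7. Consider reporting MTOC height divided by cell height as well. Spreading flattens a cell and can lower its MTOC, which matters if your lines spread differently.

Then compare the polarized fractions across independent repeats. If the mutant's is consistently lower, and cell height doesn't account for the difference, conclude that the mutation impairs polarization in this assay.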